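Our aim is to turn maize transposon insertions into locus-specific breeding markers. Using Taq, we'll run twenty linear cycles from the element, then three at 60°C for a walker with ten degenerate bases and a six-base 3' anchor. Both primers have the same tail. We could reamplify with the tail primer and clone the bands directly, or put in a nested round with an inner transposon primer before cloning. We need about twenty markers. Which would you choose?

People often fear that the polymerase will nibble away the walker's anchor, but Taq has no proofreading activity to do so.

Your choice really hangs on how much unwanted material there will be to remove, and that material can form only through two separate, improbable events. Estimates based on how many places something could happen go badly wrong in such cases. Make each event ten times rarer, and a product needing one falls tenfold, while a product needing two falls a hundredfold.

In your reaction, potential walker-to-walker intervals may greatly outnumber the linearly copied transposon ends, which makes nesting look essential. Yet each interval requires two walker primings within three cycles, and each copied end requires one. Probably for that reason, the expected flood of background doesn't arrive. Nesting would cost you another primer and more handling to clean up bands that are already what you want.

Take the direct route, expecting discrete bands to be genuine junctions as long as permissive cycles stay few. Dilute round one 20- to 30-fold into 0.4 µM tail primer, and run 23–29 two-step cycles at 70–72°C. Since experience is limited to one transposon family, process single-primer first rounds for every new template, and pick bands when only the pair produces them. Before designing each marker, check that the clone contains the element's end beyond your primer. If the walker-only lane has bands or a dense smear, go from three permissive cycles to two or one, and save nesting for background that survives this change.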